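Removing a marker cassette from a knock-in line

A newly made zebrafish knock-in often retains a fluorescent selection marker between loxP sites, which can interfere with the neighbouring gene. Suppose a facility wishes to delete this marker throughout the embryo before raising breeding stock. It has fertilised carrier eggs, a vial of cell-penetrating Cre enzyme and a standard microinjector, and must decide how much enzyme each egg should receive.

Begin with 1 ng of TAT-Cre, injected into the zygote's cell as 1 nL at 1 µg/µL. The 50–100 pg customary for mRNA gives no visible excision, most likely because protein lacks the amplification that translation provides. With a ubiquitous reporter, 1 ng makes around two thirds of carriers healthy and completely recombined. Err upwards, since half that amount produces chiefly mosaics, while marked toxicity belongs to doses near 10 ng. Other loci are untested, so try 0.5, 1, 2 and 5 ng and keep the dose giving the most healthy, fully excised fish.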